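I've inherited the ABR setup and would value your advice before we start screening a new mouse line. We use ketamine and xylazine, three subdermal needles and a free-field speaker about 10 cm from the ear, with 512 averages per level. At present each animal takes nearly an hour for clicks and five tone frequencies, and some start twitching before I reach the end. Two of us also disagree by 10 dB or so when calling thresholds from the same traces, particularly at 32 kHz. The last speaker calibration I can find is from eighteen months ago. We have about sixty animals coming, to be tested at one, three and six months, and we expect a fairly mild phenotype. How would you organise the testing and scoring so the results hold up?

Recalibrate first, with a quarter-inch microphone at the ear position, and repeat before each age point. Fix the head position, since small shifts matter at 32 kHz.

The twitching probably means lightening anaesthesia. Check toe pinch, hold temperature at 37°C, and top up with a third of the ketamine dose alone, as your protocol allows. Aim for 30 minutes using about 30 stimuli per second, 10 dB steps, then duplicate 5 dB steps near threshold. Test 32 kHz early.

Have both people score blinded, stacked traces for the lowest reproducible response. Average the calls and review differences of 10 dB or more.

Interleave genotypes with sex-matched littermates, since C57BL/6 mice lose high frequencies by six months. Add wave I amplitudes and DPOAEs, which can reveal deficits that thresholds miss.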